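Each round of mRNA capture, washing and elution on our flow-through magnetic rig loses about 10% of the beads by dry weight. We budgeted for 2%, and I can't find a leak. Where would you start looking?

I'd start with the outflow, because beads can slip past the magnet at concentrations too low to see. These are the likely causes, in order:

1. Capture is incomplete. Losses often peak during pump surges, passing bubbles or steps where beads are single, since clumps are easier to catch. Watch the binding step if it contains SDS: RNA-loaded 1 µm beads can clump in water yet stay single in high-salt lysis/binding buffer, probably because the detergent keeps them apart. Halve the flow, ramp it gently, degas the buffers and pause for two minutes with the magnet engaged after each resuspension. Check the magnet's seating too, since an extra millimetre of gap matters.

2. Beads are staying in the rig. Look for brown deposits in fittings, valves, pump tubing and the chamber. Make sure the magnet retracts fully, add a fast reverse flush and remove dead legs. If your process allows it, 0.01 to 0.05% Tween 20 reduces sticking.

3. The weighing is misleading you. Beads get left behind in transfers, and salts or storage additives can inflate the starting weight. Rinse samples identically in water and dry to constant mass. Use separate aliquots, since drying makes beads clump.

4. Beads are breaking into poorly captured fragments. This is most likely if they pass through a peristaltic or gear pump. Compare fresh and used beads under a microscope, and keep them out of the pump head if you see debris.

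To tell these apart, run one cycle with RNA and your actual buffers, since a test in water can overstate capture. Collect the flow-through, each wash and the eluate separately. Recover the beads as usual, then collect a vigorous detergent flush with the magnet removed. Stand every fraction against a strong magnet overnight, then rinse, dry and weigh what collects. Spin the remaining liquid to catch fines. Alongside, take a known amount of beads through just the transfers and weighing.

Beads in the outflow indicate poor capture, beads in the flush indicate hold-up, and a shortfall in the control implicates handling or measurement.

If slower flow doesn't get you to 2%, add a second magnetic trap downstream, sized to catch single beads, which will also help keep beads out of your mRNA.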